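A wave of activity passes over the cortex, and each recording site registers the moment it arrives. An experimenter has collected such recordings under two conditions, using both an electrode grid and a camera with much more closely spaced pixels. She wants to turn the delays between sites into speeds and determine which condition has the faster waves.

Let T(x, y) be arrival time. A front moving at speed v takes ds/v to advance a distance ds, so its gradient g = ∇T has magnitude 1/v. Hence v = 1/√((∂T/∂x)² + (∂T/∂y)²).

The delay between two sites is the integral of that gradient along the line joining them. A coarse grid therefore measures approximately a local average, ⟨g⟩. By the triangle inequality, ‖⟨g⟩‖ ≤ ⟨‖g‖⟩, with equality only when all the gradients point the same way. Variation in direction shrinks the measured gradient and inflates speed.

Imagine a zigzag front whose equal segments head at angles +θ and −θ to its overall course. The sideways components cancel, leaving an apparent speed of v/cos θ. At 60 degrees, the estimate doubles, while a straight front on the same grid is unaffected. A locally slower condition can therefore appear faster.

Now define planarity as P = ‖Σu‖/Σ‖u‖, with u the optical-flow vectors of the phase at the transitions. Once the sideways components have vanished, the vectors align and P approaches 1. Coarse planarity thus cannot rule out the error.

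Since the lost directions cannot be recovered, the test must begin with fine data.

1. Take high-resolution, quasi-stationary recordings of both conditions at doses matching the grid experiment.
2. Detect upward transitions, using −π/2 Hilbert-phase crossings for calcium signals filtered at 0.1–5 Hz, or a distribution-based threshold on log multi-unit activity for electrodes.
3. Cluster transitions into waves and calculate v and P.
4. Downsample the signals progressively to the grid spacing, repeating detection each time.
5. Plot v, P, wave count and interwave interval against spacing, comparing techniques at equal spacing.
6. Repeat with a different detector.

Accept a ranking that persists toward finer spacing, and report crossing curves as scale-dependent. The zigzag is an idealization that supplies no correction factor, and calcium imaging remains an indirect reference.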